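Two Franz cell membranes can pass dissolved drug at nearly the same rate yet rank lipid vesicle formulations differently. Quercetin solution crosses nylon and PTFE about equally fast, but a lipid-rich quercetin formulation releases about three times more slowly through nylon, dropping from fastest formulation to slowest. Nylon also retains more drug and gives longer lags, even with solution.

It is therefore misleading to accept a membrane because solution crosses quickly and formulations release slowly. The membrane itself can widen that gap, which then looks like sustained release.

One untested explanation is that vesicles associate with nylon. Another is that drug binding to nylon most delays the formulation with the least free drug. The membrane choice is the same either way.

To compare ethanolic quercetin vesicles with a 50% ethanol receptor, replace nylon with hydrophobic 0.2 µm PTFE, presoaked for one hour in 50:50 ethanol and water by volume. PTFE retains less drug and gives shorter lags, although this does not prove its rates or ranking accurate.

For other drugs, vesicles or media, run every formulation, especially the most lipid-rich, and a solution control in replicate on two fully wetted membrane materials of equal pore size. Compare rate, lag and retained drug. If the membranes disagree beyond scatter, choose the one with low retention and shorter lags, provided no lipid reaches the receptor. If they agree and retention is low, keep your usual membrane, though shared bias remains possible. If neither qualifies, try another material. This detects interference without identifying its cause.

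To measure retention, cut up each used membrane, sonicate it in 1 mL of ethanol for 15 minutes and assay the extract, avoiding nylon filters.

The reversal is established for this quercetin system and hinges on one formulation with 2.7% phospholipid. That formulation also has larger vesicles and higher entrapment, so lipid content alone may not predict trouble. At 0.9% phospholipid, nylon rates match or are about a fifth lower, so agreement for one formulation does not clear the rest. Other systems cannot be assumed unaffected.

One membrane validated to detect batch differences is enough for checking an unchanged formulation. For vesicle-free solutions, confirming little loss to the membrane at the working concentration is enough. To rank skin permeation, test on skin. To rank release from different vesicle compositions, use PTFE for this quercetin system, and otherwise compare membranes using your real formulations.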